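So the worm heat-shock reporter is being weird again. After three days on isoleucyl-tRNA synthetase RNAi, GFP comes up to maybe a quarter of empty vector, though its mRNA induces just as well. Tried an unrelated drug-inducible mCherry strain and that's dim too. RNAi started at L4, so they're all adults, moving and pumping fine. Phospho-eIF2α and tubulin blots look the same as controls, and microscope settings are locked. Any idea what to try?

My bet is that the RNAi has slowed translation generally. Normal mRNA induction with little protein, plus a second unrelated dim reporter, fits a shortage of charged isoleucyl-tRNA. Phospho-eIF2α needn't rise, and tubulin is long-lived and usually compared at equal protein loading, so neither blot rules it out. Adults can also move and pump well on proteins they already have.

I'd measure new synthesis next. Try equal numbers of worms in liquid with food and about 0.5 mg/mL puromycin for three to four hours, wash well, and blot with anti-puromycin against a total protein stain. Include empty vector, no-puromycin and cycloheximide controls. Uptake can be patchy, so if the result is murky, fall back on feeding 35S-labeled bacteria. Alternatively, photobleach a constitutive fluorescent reporter throughout the animal and follow its recovery over several hours. Check egg load before blotting, since synthetase RNAi can reduce fertility and fewer embryos will skew whole-worm comparisons.

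If synthesis is down, run RNAi against another synthetase, or titrate cycloheximide in control worms to give a similar drop in synthesis over the same three days. Measure synthesis in those worms too, since even a good synthetase knockdown may leave translation intact. If both reporters dim about as much, you don't need a heat-shock-specific explanation. For a milder knockdown, try one or two days of feeding, or dilute the RNAi bacteria 1:4 and 1:10 with empty vector.

If synthesis looks normal, blot for GFP at about two, six and twelve hours after heat shock. Protein that appears and then disappears early suggests faster turnover, while normal amounts with weak fluorescence point to poor folding or maturation.

If what you care about is whether the heat-shock response switches on, use qPCR for endogenous hsp-16.2 and hsp-70. Your reporter mRNA already suggests that it does, and fluorescence will underestimate it whenever translation is limiting.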